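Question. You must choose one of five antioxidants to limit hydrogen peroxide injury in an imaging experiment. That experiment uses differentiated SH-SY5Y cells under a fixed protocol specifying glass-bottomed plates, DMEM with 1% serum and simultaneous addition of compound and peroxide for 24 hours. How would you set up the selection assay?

Model answer. Ranking different candidates under one condition can underrate those that perform best under another. Here that condition would be the medium. DMEM with 1% serum can hide protection seen without pretreatment after a day in Neurobasal-A with antioxidant-free B27, and N-acetylcysteine, being effective in both, does not reveal the loss.

This misleads only if the ranking is applied beyond the conditions tested. Our winner must work in DMEM with 1% serum, so a compound that protects only elsewhere is rightly rejected.

I would therefore screen in that medium alone, copying the imaging protocol's peroxide dose and timing. I would test closely spaced concentrations, include 1 mM N-acetylcysteine and cell-free controls, and choose the best nontoxic protectant by WST-1 and LDH.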